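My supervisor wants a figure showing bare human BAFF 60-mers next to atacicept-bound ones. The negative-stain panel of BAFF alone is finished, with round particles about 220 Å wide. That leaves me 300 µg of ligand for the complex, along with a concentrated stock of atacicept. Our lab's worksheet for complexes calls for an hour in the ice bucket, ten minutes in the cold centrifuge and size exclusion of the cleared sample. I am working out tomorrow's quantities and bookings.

With only one batch of ligand, I have to know where it is at every stage. After an hour in the ice bucket, nearly all of it is likely to be precipitated with atacicept, and the worksheet would have me purify the leftover receptor. I mustn't write off that deposit as crosslinked, because it goes back into solution at room temperature with the particles whole and coated. So I will save the pellet and book the chromatography system in the main lab.

Both proteins go into 20 mM HEPES pH 8.2, 130 mM NaCl. For 2.5 receptor dimers per subunit, I calculate 0.3 mg × 2.5 × (atacicept dimer molecular weight / BAFF subunit molecular weight), or roughly 3.2 mg. Making the mixture up to 100 µl gives 3 mg/ml ligand and a little over 30 mg/ml receptor.

I will first move a tiny portion from ice to bench to see the cloudiness vanish. Should it persist, my fallbacks are a more dilute mixture, a larger receptor excess or a monovalent binder.

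Assuming it clears, the remainder sits on ice for an hour before a quick 4°C spin. I will set the supernatant aside to check for stray BAFF, then add room-temperature buffer to the pellet and let it dissolve. I could avoid ice altogether, but more free atacicept would reach the column.

From then on, nothing gets cold, including any clarifying spin, the running buffer and the collector. I will run the 24 ml Superdex 200 Increase at 0.6 ml/min, collect the peak preceding free receptor and resist putting the tubes on ice. After SDS-PAGE confirms both proteins, I will dilute to about 20 µg/ml and stain with 2% uranyl formate.

Early elution won't exclude clumps, so I need to see individual particles of about 340 Å beside our existing panel. This route has had little replication and its yield is unknown, so every fraction stays until I have seen the grids.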